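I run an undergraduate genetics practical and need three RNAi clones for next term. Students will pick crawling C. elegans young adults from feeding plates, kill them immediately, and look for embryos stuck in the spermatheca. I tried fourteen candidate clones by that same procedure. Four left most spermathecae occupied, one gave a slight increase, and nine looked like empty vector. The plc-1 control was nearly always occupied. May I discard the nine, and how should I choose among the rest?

You can leave the nine out and choose from your counts.

A normal count can mislead when the aim is to find every gene involved in spermathecal contraction. A knockdown may look ordinary in crawling worms yet fail transit in immobilized ones, perhaps because body movement helps expel embryos. A screen with that aim needs movies before any gene is rejected. Your students, however, will score worms taken straight from the plate. You need strong trapping in freely moving animals, and your count tests for exactly the appearance they will be looking for. A defect that emerged only under immobilization would be invisible in class.

1. Shortlist the four clones that left most spermathecae occupied. Skip the one with a slight increase, since beginners scoring a few worms will struggle to distinguish it from background.
2. Confirm the identity of the four inserts by sequencing.
3. Repeat the feeding on independently prepared plates, using the temperature and schedule planned for the class. Include empty vector and plc-1 each time.
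4. Kill young adults of matched age, and score them with the labels hidden. Divide the number of occupied spermathecae by the number scored, and note any embryo fragments.
5. Check that empty vector stays low and plc-1 stays near 100%. If either drifts, check the staging and the RNAi plates before ranking anything.
6. Pick the three clones with the largest and most consistent increases. Break ties in favor of healthy animals whose embryos are easy to see on the teaching microscopes.

In the handout, describe the phenotype as increased occupancy, since a full spermatheca can reflect slow passage as well as permanent trapping. In your own records, list the nine as showing no increase under class conditions. There is no need to film them for this purpose.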